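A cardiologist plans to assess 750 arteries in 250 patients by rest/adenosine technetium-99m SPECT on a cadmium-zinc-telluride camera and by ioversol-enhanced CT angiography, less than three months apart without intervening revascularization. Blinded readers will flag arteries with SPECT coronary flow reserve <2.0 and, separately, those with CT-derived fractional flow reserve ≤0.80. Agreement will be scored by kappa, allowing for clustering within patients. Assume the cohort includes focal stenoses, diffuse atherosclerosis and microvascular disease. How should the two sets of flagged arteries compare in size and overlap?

I first need to separate what these tests measure. CT-derived fractional flow reserve models epicardial pressure loss, assuming a normal microvascular response. SPECT flow reserve reflects the epicardial artery, microcirculation and resting flow together. Microvascular disease and some diffuse disease can therefore lower SPECT reserve while CT stays above 0.80. Conversely, a focal stenosis with a healthy downstream bed can fail on CT while reserve exceeds 2.0.

If the study reached a wrong conclusion despite blinding and clustering adjustments, I would look at how SPECT counts became flow. Technetium tracer extraction falls at high flow, so inadequate correction compresses reserve and creates false positives that resemble microvascular disease. Some such bias is plausible and could enlarge the SPECT set, so I would avoid labeling every SPECT-only territory as microvascular disease. It would probably exaggerate a difference already expected physiologically.

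Could the 2.0 cutoff itself manufacture the disagreement? Moving it would change the counts and shift kappa somewhat. To change the conclusion, though, some other cutoff would have to sort arteries almost as CT does. That is unlikely, because territories with microvascular disease and those with focal stenoses can have identical reserves.

I expect SPECT to flag more arteries, with only partial overlap and slight to fair agreement, at a kappa of roughly 0.1 to 0.4. Severe focal stenoses should often appear in both sets, with a substantial SPECT-only group and a smaller CT-only group. The exact proportions will depend on the disease mix.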